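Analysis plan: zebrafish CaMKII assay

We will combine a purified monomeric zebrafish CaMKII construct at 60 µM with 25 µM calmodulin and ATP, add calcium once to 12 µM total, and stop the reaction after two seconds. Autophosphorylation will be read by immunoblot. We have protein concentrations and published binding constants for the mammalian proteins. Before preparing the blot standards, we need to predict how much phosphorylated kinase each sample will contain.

We will integrate rate equations for nine calmodulin states (zero to two ions per lobe), both free and kinase-bound, conserving calcium and letting bound subunits pair and phosphorylate. Scarce calcium rarely fills both lobes within seconds, so calculating fully loaded calmodulin at equilibrium could overpredict phosphorylation about 100-fold. Allowing only that form to bind kinase errs downward just severalfold and cannot compensate. These factors come from models and are experimentally unvalidated, so we will run both calculations and check a pilot sample before fixing the standards.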